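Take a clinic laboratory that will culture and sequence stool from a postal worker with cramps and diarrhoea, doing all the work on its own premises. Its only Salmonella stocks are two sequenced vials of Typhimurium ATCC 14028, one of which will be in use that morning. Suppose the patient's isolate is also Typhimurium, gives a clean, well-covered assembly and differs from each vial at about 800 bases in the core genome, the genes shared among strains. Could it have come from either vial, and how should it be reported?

A genome sequence records the ancestry of the colony that was picked. That colony descends either from bacteria in the stool or from bacteria introduced during handling. Cells introduced from a vial carry that vial's genome, with at most a few changes from growth on the bench.

Begin with what carry-over predicts. Call the number of core-genome differences between the isolate and a stock d. If the stock supplied the colony, d will be zero or small. Separate stocks of ATCC 14028 differ by up to about 15 bases, so a handful of differences would not clear the control.

Now consider whether the argument can be reversed. A small d would prove carry-over only if bacteria from patients never resembled the stock. In the ATCC 14028 lineage that condition fails, because patient, livestock and environmental isolates with no known laboratory link often have d equal to zero. A close match therefore calls for handling and exposure histories, a search for acquired genes and fresh culture in a laboratory without the strain.

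A large d involves no such ambiguity. Whatever accounts for those field matches, a stock cannot gain hundreds of scattered substitutions during a few days of routine culture.

Apply this in three steps. First, list the stocks that the specimen could have met, which here are the two vials in the only laboratory involved. Second, take the smaller of the two distances, which is about 800. Third, set it against the variation among stocks. Dividing 800 by 15 gives a little over 50, so the isolate lies far outside that range.

Neither vial was its source, and using the control that morning does not alter the conclusion. Report Salmonella Typhimurium infection and enter the genome into routine surveillance, with no further work on the control.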